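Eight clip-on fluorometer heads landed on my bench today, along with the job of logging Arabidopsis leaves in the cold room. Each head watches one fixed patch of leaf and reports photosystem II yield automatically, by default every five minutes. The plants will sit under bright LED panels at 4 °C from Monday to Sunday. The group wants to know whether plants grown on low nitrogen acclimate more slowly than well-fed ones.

Every yield value costs a saturating pulse, so the default would hit one patch twelve times an hour all week. The added light is small, but cold, brightly lit leaves can be markedly inhibited by measurements less than an hour apart. Delivering the pulse through a clip gives me no reason to expect otherwise. A patch harmed by logging would look like a leaf failing to acclimate.

I'll set the heads to 60 minutes for daytime yield, (Fm′ − F′)/Fm′, and take one predawn Fv/Fm. If we darken leaves to follow relaxation, I'll stop at about two minutes, because prolonged darkening can be stressful too.

The true threshold hasn't been established, so I need my own check. Extra plants at both nitrogen levels will stand under the same panels and get only the predawn reading, plus one yield reading on Sunday. Lower morning Fv/Fm or final yield in the logged patches would tell me to slow down further. I won't use five minutes unless it proves harmless over a full week with these heads.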